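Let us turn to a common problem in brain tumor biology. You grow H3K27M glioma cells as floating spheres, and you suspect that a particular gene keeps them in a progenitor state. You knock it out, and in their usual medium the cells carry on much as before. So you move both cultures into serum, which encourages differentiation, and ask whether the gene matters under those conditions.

Leave them in serum for at least four to five weeks, and count the floating spheres that return. Why so long? Early on, everybody attaches, and then many cells die. Only afterward may rare control cells build spheres again. Stop at day ten, and you could record a slight difference where waiting would have shown all or none.

Give those rare cells a chance. Put a million cells that have never seen serum into a T25 with 10% FBS and no B27 or growth factors. Return the floaters whenever you feed, and don't passage. Average the spheres in ten random fields, scale by flask area over field area, and do three independent experiments.

Now, when you harvest at week ten, what goes in the tube? Spheres go in one and attached cells in another. Attached controls can switch your gene off, so mixing them in makes your control resemble your knockout.

This has been established in very few lines, and some never regrow spheres. Try your controls first, and let them set the counting day.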